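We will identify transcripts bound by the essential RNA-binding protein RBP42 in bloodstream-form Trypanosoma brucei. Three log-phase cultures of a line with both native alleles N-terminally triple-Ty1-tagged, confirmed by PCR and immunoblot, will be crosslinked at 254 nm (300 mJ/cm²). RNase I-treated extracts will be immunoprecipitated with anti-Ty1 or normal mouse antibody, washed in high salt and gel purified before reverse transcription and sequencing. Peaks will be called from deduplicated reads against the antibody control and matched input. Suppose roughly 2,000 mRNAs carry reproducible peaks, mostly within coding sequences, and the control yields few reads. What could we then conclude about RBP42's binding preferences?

We would conclude that RBP42 directly contacts a broad set of mRNAs in bloodstream-form cells, roughly a fifth to a quarter of the protein-coding genes, and binds them mainly within coding sequences.

Ultraviolet light at 254 nm crosslinks protein to RNA only at very close range, and high-salt washing with gel purification removes most RNA carried by associated proteins. The sparse antibody control argues against nonspecific recovery, matched input accounts for transcript abundance, and deduplication and agreement across three cultures exclude amplification artefacts and chance peaks as general explanations.

A tag could in principle disturb the protein, but RBP42 is essential and both alleles are tagged. These cells are growing in log phase with only the tagged version, so it performs its essential function, and a distortion large enough to create this overall pattern is unlikely.

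We will report peak density in coding sequences and untranslated regions, normalised to length and input coverage, rank targets by enrichment, and compare sequences around peaks with unbound regions of the same transcripts to look for motifs.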